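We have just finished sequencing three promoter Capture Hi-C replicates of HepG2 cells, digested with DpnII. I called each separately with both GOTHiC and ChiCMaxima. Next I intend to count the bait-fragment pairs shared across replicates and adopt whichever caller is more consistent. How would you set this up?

That count will probably favor GOTHiC, at roughly 50% shared by at least two replicates against under 10% for ChiCMaxima, without establishing better loops. Sparse sampling often displaces real peaks by several fragments. For each caller, plot distances to the nearest same-bait call in each other replicate, then choose one common tolerance. Start at 20 kb, even for DpnII, though this cannot isolate single enhancers. Report exact and tolerant rates, keeping calls supported in all three libraries. Findings differ among labs, so check each list's enrichment for active chromatin before choosing.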